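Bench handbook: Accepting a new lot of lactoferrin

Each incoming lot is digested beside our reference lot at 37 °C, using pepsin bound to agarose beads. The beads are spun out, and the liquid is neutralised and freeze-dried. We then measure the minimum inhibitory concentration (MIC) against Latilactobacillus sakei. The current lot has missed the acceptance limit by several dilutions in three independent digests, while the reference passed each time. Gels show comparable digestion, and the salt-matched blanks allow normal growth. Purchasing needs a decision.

Compare the new lot with the acceptance limit and the reference processed beside it, because that comparison decides the matter.

1. Verify that both MICs use starting protein concentrations and the same inhibition endpoint. Otherwise, a difference in reporting could resemble a difference in quality.
2. Read how digestion ended. When pepsin is inactivated by heating, a good lactoferrin digest can appear weak and should be retested unheated. Here the enzyme left with the beads, and the digest had no heating step. That source of loss is absent, so comparing ways of stopping the reaction would add nothing.
3. Check the size and consistency of the miss. One twofold dilution can be noise, but several dilutions across independent digests support a real difference. The passing reference and comparable gels show that the procedure worked.
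4. Fail the lot under the normal rule and send purchasing the MICs and control records. State that the decision concerns this digestion procedure and indicator strain, since activity against other organisms may differ.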